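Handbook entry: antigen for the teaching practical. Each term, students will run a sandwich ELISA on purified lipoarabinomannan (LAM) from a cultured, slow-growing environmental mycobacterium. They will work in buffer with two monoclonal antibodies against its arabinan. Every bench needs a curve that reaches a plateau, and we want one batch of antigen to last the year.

1. Pilot deacylation before dispensing native stock. It cuts the M. tuberculosis LAM needed to saturate a CS35/A194-01 sandwich about 8- to 10-fold, and ours may benefit too.
2. Remove esters with 0.25 N NaOH, beginning with two hours at 37 °C, then neutralize and desalt to protect the antibodies.
3. Match treated and mock-treated portions by recovered carbohydrate, so that losses cannot mislead.
4. Titrate both in the class sandwich, because direct coating can give the opposite verdict.
5. Issue treated antigen only if it makes the batch go further.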